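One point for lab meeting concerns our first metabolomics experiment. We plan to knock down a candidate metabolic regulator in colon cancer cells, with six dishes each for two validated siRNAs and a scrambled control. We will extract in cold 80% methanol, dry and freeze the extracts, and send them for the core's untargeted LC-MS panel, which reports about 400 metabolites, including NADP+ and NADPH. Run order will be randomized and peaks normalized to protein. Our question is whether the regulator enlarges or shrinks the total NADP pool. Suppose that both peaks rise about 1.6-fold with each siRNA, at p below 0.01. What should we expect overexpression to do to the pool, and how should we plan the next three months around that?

At face value, knockdown enlarges the pool, so the regulator restrains it and overexpression should shrink it. Agreement between two siRNAs makes an off-target effect unlikely, and randomized injection deals with instrument drift. A fall in protein per cell could inflate both peaks, but that should lift much of the panel and would be evident in the same data.

The harder question is whether these peaks represent the pool. Methanol extraction followed by drying suits stable metabolites whose recovery is similar across samples. NADPH is known to oxidize and degrade during such handling, and recovery of these phosphorylated cofactors can be poor. Simple interconversion does not explain the result, since it would raise one peak at the expense of the other. Nor does a constant fractional loss, which cancels in the ratio. If both forms truly rise 1.6-fold, their sum does too, whatever their response factors.

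What survives is unequal recovery. If only a small fraction reaches the detector, a knockdown that changes the extract's antioxidants, acidity or ion suppression could change that fraction substantially. Both siRNAs would reproduce the effect, and six dishes would make it significant. This is a risk rather than a demonstrated artefact, but the panel alone cannot exclude it, and the entire follow-up would inherit its direction.

Even a real increase does not guarantee a mirror image. If the endogenous regulator is already sufficient, or needs a limiting partner, adding more may do little. The best prediction is thus a modest fall on overexpression, held with low confidence, with no change quite plausible.

The first two or three weeks should go to repeating the knockdown and measuring total NADP in fresh, undried extracts with an enzymatic cycling assay, using standards spiked in at extraction to establish recovery in each condition. Overexpression constructs can be built meanwhile. If the increase holds, the remaining time goes to overexpression and then mechanism, using that same assay. If it vanishes or reverses, the direct measurement should set the hypothesis for the remaining months.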